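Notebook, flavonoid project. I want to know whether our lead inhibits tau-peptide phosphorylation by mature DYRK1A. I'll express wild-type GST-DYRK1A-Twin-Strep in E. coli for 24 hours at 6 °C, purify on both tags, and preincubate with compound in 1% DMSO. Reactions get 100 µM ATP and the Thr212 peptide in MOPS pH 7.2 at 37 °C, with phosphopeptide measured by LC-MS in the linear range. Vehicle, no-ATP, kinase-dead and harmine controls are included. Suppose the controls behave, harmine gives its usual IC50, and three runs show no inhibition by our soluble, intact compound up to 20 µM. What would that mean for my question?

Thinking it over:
A negative result is only useful if the enzyme in the tube is the one I am asking about. DYRK1A matures by phosphorylating its own activation-loop tyrosine as it folds, which it can do in E. coli without a partner kinase. Expression at 6 °C might lower the yield or leave some molecules immature, but purification on both tags selects intact protein, and the signal comes from whatever is catalytically competent. Robust peptide phosphorylation, absent with the kinase-dead protein and normally sensitive to harmine, would argue strongly that I am measuring mature DYRK1A.

Could the compound fail to reach it? Flavonoids can precipitate, oxidise or bind to protein and plastic. Here the lead is stipulated to be soluble and intact, and a purified reaction offers little protein to soak up 20 µM. Preincubation gives slow binding a chance, while the usual harmine IC50 argues against an enzyme excess large enough to hide inhibition. LC-MS also measures the product directly, so flavonoid colour or fluorescence cannot disguise a fall in activity.

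ATP competition deserves a rough calculation. With a Km in the tens of micromolar, 100 µM ATP would raise a competitive inhibitor's IC50 severalfold above its Ki. That could conceal very weak binding, but a submicromolar or low-micromolar inhibitor would still show clearly by my top concentration.

The remaining possibility is a compound that acts only on the folding intermediate, before autophosphorylation. My enzyme would have passed that stage inside the bacteria, long before meeting the lead, so I would miss such an effect. However, I asked specifically about the mature kinase, and activity during folding would not change that answer.

I would therefore take the three runs at face value, with high confidence: our lead does not appreciably inhibit Thr212 peptide phosphorylation by mature DYRK1A at concentrations up to 20 µM with 100 µM ATP. I would record that as the answer, with no further experiment.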